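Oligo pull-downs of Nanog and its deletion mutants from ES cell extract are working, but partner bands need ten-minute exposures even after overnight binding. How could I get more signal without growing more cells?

I would try a shorter, more concentrated binding step, about one to two hours at 4 °C. Overnight incubation rarely adds much to an oligo pull-down and gives complexes time to decay. Deletion mutants can also be selectively degraded in cold extract, and ordinary cocktails inhibit the proteasome poorly, so try 20 µg/mL MG132 (about 42 µM) in every extract and binding buffer alongside fresh protease and phosphatase inhibitors. Split one extract between two hours and overnight, then blot input, bound and unbound fractions for Nanog and a partner. Your constructs may not need MG132, so compare their survival with it and with DMSO alone.

If much Nanog remains unbound, add more probe or reduce the competitor DNA. If Nanog is captured well but partners are weak, use three quick washes at 100 to 150 mM salt with 0.05% NP-40, or try another natural binding site, since site arrangement can affect partner recruitment. Check the extraction pellet once too, since 350 to 420 mM salt may release more protein from the same cells. Bring the salt back down before binding, and avoid Benzonase, which would digest your probe.

The easiest gain may be at the blot. Elute in 15 to 20 µL, load it all in a narrow well, incubate with primary antibody overnight and use a femtogram-grade ECL substrate, which often cuts exposures to under a minute. Cutting the membrane lets you probe several partners from one lane.

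Keep a mutated-site probe as your control, and normalize partners to their own input and to recovered Nanog, since deletions can change partner levels, stability and DNA binding. Clean, reproducible ten-minute exposures are perfectly usable in the meantime.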